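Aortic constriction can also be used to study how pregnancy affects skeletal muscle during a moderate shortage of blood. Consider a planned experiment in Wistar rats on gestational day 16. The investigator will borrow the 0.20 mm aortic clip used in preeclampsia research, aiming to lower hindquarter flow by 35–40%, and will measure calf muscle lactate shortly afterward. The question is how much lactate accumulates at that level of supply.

A borrowed clip does not guarantee the reduction quoted for its model. In anesthetized Sprague-Dawley dams on day 14, with ovarian arteries also clipped, a 0.23 mm silver clip initially lowers downstream aortic flow by about 85%. That figure has not been established for day-16 Wistars, but neither a different strain nor a tighter gap should be presumed safe. Lactate attributed to moderate restriction could instead reflect severe ischemia.

The gap must therefore be chosen by measurement in a few animals of the intended strain and stage. Working experience offers about 0.43 mm as a first trial. With anesthesia stable, record aortic flow below the clip site for ten minutes, apply the clip and continue for five. Shams receive the same dissection and a clip on fat, and their flow should remain constant. The fractional reduction is one minus the ratio of final to baseline flow.

Recheck blood pressure if hypertension also matters, as wider clips may not induce it. Adjust the gap until the reduction is 0.35–0.40, and use that width for the lactate experiment.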